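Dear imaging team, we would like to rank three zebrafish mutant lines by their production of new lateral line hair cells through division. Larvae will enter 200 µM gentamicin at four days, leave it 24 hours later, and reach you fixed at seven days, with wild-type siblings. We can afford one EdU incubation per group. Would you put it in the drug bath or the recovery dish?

Dear colleagues,

One of those schedules leaves a long interval between provoking a response and measuring it. Differences that are large early on can flatten during such an interval, taking the ranking with them. Yeast geneticists see this when they hold meiotic mutants in prolonged arrest: some recover chromosome pairing, probably by accumulating DNA breaks, while others hardly improve, and the comparison is distorted.

For your fish, the interval is the day in gentamicin. Proliferation is greatest about 12 to 21 hours after acute damage, so the recovery dish might capture little beyond background growth. A healthy line could then look no better than a defective one.

We recommend the drug bath. Labelling only from washout can fail to show any regenerative increase, probably because the precursors have made their DNA by then. This rests on little evidence, but enough to set a default. Include 500 µM EdU for the full 24 hours, then give 48 hours in plain medium. Keep EdU-only controls for every line, and have us verify that damaged wild types exceed undamaged ones before you rank the mutants.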